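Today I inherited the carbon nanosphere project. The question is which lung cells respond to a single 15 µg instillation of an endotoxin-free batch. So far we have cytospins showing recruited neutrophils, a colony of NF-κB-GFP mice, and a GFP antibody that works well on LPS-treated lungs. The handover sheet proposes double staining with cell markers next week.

What would I learn if those slides came back empty? I could exclude nothing. A stimulus this mild can recruit neutrophils without visible GFP in any cell, probably for lack of sensitivity, and our antibody has only proved itself on strong activation. I need transcripts from separated cells to decide this.

I'll book nanosphere, vehicle and LPS groups with four preparations apiece, counting any pool of lungs once. Wild-type animals will do. I'll start at 12 hours, since the signal may fade by the next day, and add 3- and 6-hour macrophages.

The macrophages need sorting, or stray neutrophils could supply misleading Tnf and Il1b. For type II cells, I'll digest with dispase, remove leukocytes and fibroblasts, and check purity.

My qPCR panel will be Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz, normalised to Actb and Hprt. Wherever 2^(−ΔΔCt) against matched vehicle cells rises reliably for several genes, I'll call a response, stained or not. Then I'll see whether the lavage chemokines agree. Claiming NF-κB itself would take direct evidence, such as DNA binding.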